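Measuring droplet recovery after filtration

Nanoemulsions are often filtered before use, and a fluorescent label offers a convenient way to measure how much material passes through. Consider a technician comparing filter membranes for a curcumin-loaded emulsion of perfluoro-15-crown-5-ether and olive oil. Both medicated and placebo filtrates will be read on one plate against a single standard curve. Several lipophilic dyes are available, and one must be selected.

Most people would reach for DiD because it is excited far from curcumin's absorption. Yet curcumin dims DiD when they share droplets, so a placebo standard would exaggerate filtration losses. Start with its homologue DiR, which appears essentially unaffected. Because supporting evidence is scant, verify this using unfiltered emulsions identical except for curcumin. Resuspend them, read equal dilutions at fixed gain, and divide the blank-subtracted medicated signal by the blank-subtracted placebo signal. Share a standard curve only if that ratio matches 1 within batch variation. Otherwise, calibrate each emulsion separately.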